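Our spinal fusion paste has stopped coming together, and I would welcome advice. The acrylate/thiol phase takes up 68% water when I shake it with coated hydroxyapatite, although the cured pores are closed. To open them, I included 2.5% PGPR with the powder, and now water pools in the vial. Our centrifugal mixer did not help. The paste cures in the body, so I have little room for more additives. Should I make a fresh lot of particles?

Keep the particles, since they work alone. The likely trouble is that PGPR reaches them before they reach the droplets and changes their wettability. Saving it until the emulsion is complete should restore stability, but at your dose the pores may well stay shut. Try this sequence instead.

1. Blend powder and initiator into the monomers, reserving thiol equal in mass to the PGPR.
2. Dissolve the PGPR in that reserved thiol.
3. Work two of three equal water portions into the particle suspension, shaking each in 25-second bursts.
4. Add the PGPR solution immediately before the third portion, then shake until smooth and cure.

The idea is that particles anchor first and the last water makes room for surfactant at new interfaces. Stay with shaking, because a centrifugal mixer that handles surfactant emulsions can fail with particles.

Support for this order is qualitative, and other groups' results are inconsistent. Run it beside start and end additions at 2.5%, and judge by windows in electron micrographs, because stability alone tells you little about openness.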